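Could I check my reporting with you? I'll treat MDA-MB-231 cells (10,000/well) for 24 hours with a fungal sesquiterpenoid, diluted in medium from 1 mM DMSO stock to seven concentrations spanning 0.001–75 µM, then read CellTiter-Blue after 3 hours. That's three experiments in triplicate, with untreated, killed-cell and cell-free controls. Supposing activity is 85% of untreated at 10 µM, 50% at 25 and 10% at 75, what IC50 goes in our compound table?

The readings cross 50% at 25 µM, so the question is whether that number could be wrong while every control behaves. Untreated cells define full activity, killed cells define the floor, and cell-free wells reveal background. None shows what the solvent does to living cells.

Working back to the dilution, a 1 mM stock in neat DMSO gives 1% DMSO at 10 µM, 2.5% at 25 µM and 7.5% at 75 µM. Solvent therefore rises in step with compound, far beyond the usual 0.1 to 0.5%. Over 24 hours, roughly 1% often has a small effect on such cells, 2 to 3% can appreciably reduce growth and resazurin reduction, and 7.5% is severely toxic. That resembles the whole observed curve. The compound may contribute, particularly at 25 µM, but DMSO probably explains much of the decline, and three experiments would reproduce the same artefact.

No IC50 should go in the table from these data. Enter it as not determined because of solvent interference. The most they suggest is little activity up to 10 µM. Repeat from a stronger stock, solubility permitting, such as 25 mM, which gives 0.3% DMSO at 75 µM. Hold that percentage constant in every well and normalize to a matching vehicle control. A DMSO-only series at 1, 2.5 and 7.5% will show how much of the original curve was solvent. The true IC50 is probably above 25 µM and may exceed 75 µM.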